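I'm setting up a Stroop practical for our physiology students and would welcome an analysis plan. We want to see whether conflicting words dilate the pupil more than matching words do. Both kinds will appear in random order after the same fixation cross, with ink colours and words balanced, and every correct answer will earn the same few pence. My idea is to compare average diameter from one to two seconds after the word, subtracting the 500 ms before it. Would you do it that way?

A hurried analysis might see Stroop words and money, fit a slope around word onset, and wrongly report that conflict does nothing. That window would close before the dilation you want had developed.

The slope from −700 to +300 ms belongs to experiments in which a cue announces high or low performance pay about two seconds ahead. Higher pay then steepens dilation, and pre-target size against a pre-cue baseline fails to show it. Even there, size just after onset succeeds with a pre-target baseline, so size as such is not at fault.

Your students see the same cross and face the same stakes on every trial. They cannot know which kind of word is coming, so they cannot prepare differently for it. Your contrast arises after the word, where you already plan to measure.

Interpolate short blinks, keep correct trials, and subtract each trial's pre-word mean. Leave a few seconds between words for the pupil to recover. Then average your one-to-two-second window by student and word type, and run the paired test on size as you proposed.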